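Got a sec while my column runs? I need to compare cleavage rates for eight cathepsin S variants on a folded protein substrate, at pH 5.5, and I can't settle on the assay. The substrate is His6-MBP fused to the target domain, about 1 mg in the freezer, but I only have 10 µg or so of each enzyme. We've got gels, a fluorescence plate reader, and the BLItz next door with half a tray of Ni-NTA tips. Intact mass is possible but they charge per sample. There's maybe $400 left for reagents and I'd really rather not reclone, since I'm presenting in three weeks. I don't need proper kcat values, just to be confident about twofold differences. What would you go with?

I'd go with gel time courses and densitometry. They resolve twofold differences, need no recloning, and show where the fusion is being cut. The BLItz is a workable second choice, but can't tell linker cuts from target cuts.

1. Spend the money on E-64 and a fluorogenic substrate such as Z-VVR-AMC, and titrate each variant's active sites on the plate reader. Active fractions can easily differ twofold, which would swamp your comparison. Allow 1 to 2 µg of each enzyme.
2. Use 50 mM sodium acetate at pH 5.5, 100 mM NaCl, 2 mM DTT, 1 mM EDTA and 0.01% Tween 20. Preactivate the enzyme for ten minutes and keep the temperature fixed.
3. Pilot your reference enzyme at 2, 20 and 200 nM with 0.15 mg/mL substrate, aiming for half cleavage in about 20 minutes.
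4. Run 80 µL reactions, taking 10 µL at 0, 5, 10, 20, 40 and 60 minutes. Quench in E-64 at 10 µM final before adding sample buffer, since unfolding substrate can be digested during heating.
5. Do three independent repeats, with the reference variant and a no-enzyme control each day. That uses roughly 350 µg of substrate and, at 20 nM, well under 1 µg of each enzyme.
6. Stain with Coomassie, image without saturation, fit loss of the intact band to an exponential, and divide by active enzyme concentration. Halve the enzyme once to check that the rate halves, which also demonstrates that you can resolve twofold.

The main risk is that cathepsin S cuts the MBP linker first, so look at the pilot fragments before committing. If it does, follow loss of the released target domain instead, or remove MBP beforehand if you have a cleavage site. One or two intact mass samples would settle an ambiguous cut. Do the pilot this week and you should have a week spare for repeats.

If only the target is cut, the BLItz could speed up those repeats. His tags leach in tubes at pH 5.5, but net loss essentially stops in the 4 µL drop, probably through rebinding. Load equally, wash in a tube, then run the final wash and digestion in drops and compare initial slopes. Omit EDTA, swap DTT for 0.5 mM TCEP, and first confirm that enzyme-free drops stay flat in your buffer.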